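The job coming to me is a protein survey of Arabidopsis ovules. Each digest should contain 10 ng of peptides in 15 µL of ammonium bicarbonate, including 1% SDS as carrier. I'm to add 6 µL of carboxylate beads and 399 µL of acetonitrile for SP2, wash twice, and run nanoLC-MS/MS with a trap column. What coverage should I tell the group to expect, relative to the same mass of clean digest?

The usual fear is that peptides won't bind, but these volumes give the required 95% acetonitrile.

What holds my attention is that a bulk ingredient must be removed before a trace one is measured. Even a small surviving fraction can then interfere, and the target reads low. Oxidised glutathione in blood is underestimated this way after chloroform extraction, probably because a little solvent stays in the water and hinders the assay enzyme.

Here I have 150 µg of detergent beside 10 ng of peptide. Enough will probably get through to smear peaks and bury weak ones. I'd have to forecast losing about three quarters of the identifications, and the group might conclude that ovules are too small to survey.

So I can't borrow an SDS concentration from larger samples, even though 250 ng digests withstand 5%. Using no carrier loses some peptides too, probably to surfaces. The better choice is 0.01–0.1% mixed-length polyethylene glycol, for which I can tentatively forecast a tenth more identifications than unprocessed digest gives. I'll mix PEG 200, 400, 600, 3000, 4000 and 8000 equally to 2% in total, and add 0.75 µL to 14.25 µL of SDS-free digest just before the beads.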